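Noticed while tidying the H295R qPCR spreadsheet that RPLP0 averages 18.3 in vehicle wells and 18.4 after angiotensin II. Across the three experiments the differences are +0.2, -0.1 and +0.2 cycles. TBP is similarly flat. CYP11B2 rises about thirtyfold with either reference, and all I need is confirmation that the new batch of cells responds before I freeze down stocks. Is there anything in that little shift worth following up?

No, there's nothing to follow up. A 0.1 cycle shift is about 7%, well within ordinary pipetting and qPCR variation, and it changes direction between experiments. With TBP also flat and CYP11B2 up thirtyfold against either reference, your cells clearly respond.

Go ahead and freeze plenty of vials now, since H295R responsiveness can drift with passage. Record the passage number, serum lot and fold induction as a benchmark for future thaws.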